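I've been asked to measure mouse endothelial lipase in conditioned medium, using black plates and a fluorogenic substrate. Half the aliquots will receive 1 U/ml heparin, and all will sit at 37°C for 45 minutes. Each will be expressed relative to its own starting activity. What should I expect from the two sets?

There's a long gap between mixing and measuring, with nothing to hold the sample still. Fragile molecules dwindle in such gaps. A drug metabolite can vanish from plasma during lengthy workup, probably by decomposing, and so appear never to have circulated. My readings will likewise reflect survival, and dividing by starting activity won't cancel unequal decay rates.

For the human enzyme, this much heparin brings the half-life at 37°C down from about 25 minutes to 15, for unknown reasons. I therefore suspect that my heparin set will read lower and look inhibited, though mouse enzyme may differ. I'll sample both sets at 0, 5, 10, 20, 30 and 45 minutes and compare slopes of log activity. Any inhibitor later tested with heparin gets compared with heparin alone, incubated equally long.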